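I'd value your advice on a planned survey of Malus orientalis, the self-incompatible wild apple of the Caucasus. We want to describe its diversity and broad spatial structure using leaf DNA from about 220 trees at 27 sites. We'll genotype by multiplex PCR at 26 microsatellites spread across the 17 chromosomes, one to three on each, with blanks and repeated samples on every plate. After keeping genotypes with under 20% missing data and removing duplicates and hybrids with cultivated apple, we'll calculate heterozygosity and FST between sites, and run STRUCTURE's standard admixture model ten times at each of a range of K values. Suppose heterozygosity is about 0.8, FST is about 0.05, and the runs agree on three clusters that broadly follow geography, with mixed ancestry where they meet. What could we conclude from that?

The obvious reading is that M. orientalis is highly diverse, that its sites are only weakly differentiated, and that the variation has a broad geographic pattern. This suits a self-incompatible, long-lived tree with insect-carried pollen and animal-dispersed seed. An FST of 0.05 puts roughly 95% of the measured variation within sites. Highly variable microsatellites do limit how large FST can be, so that figure is best compared with surveys using similar markers.

What could undo this reading is structure created by the sampling or the markers. Clones and cultivated ancestry could each produce a false cluster, but you are removing both, and the blanks and repeats will reveal contamination or inconsistent scoring. Linkage deserves a thought because the standard admixture model treats loci as independent. With only one to three markers per chromosome, however, most pairs are on different chromosomes, and the rest will generally be far enough apart for recombination to break up associations in an outcrossing species. An occasional close pair would slightly overstate confidence in assignments, but would not generate three geographically coherent groups. About eight trees per site makes individual pairwise FST values noisy, yet 220 trees at 26 loci are ample for the overall estimates and regional pattern.

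STRUCTURE can also divide a gradual geographic trend into clusters with mixed borders. That would matter for a claim of three historically isolated lineages, but a gradient and regional groups in contact both represent real spatial structure, which is what you set out to describe.

The straightforward reading holds. You could conclude that the species has high microsatellite diversity, mostly within sites, with weak but geographically coherent differentiation that is usefully summarized as three regional clusters grading into one another where they meet.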